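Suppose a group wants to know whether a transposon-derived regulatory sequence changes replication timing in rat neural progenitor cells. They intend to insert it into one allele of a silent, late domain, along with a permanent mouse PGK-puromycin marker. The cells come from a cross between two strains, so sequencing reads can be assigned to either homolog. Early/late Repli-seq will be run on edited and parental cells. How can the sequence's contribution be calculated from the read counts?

Repli-seq counts arise from newly made DNA, labeled with BrdU and recovered from cells sorted into early and late S phase. The earlier a region replicates, the greater its share of early reads. The counts reflect everything on that stretch of chromosome, including any marker.

1. Normalize the early and late libraries for depth. For each allele and 50-kb window, calculate T = log2(early/late). Higher values mean earlier replication.

2. Calculate D = T(targeted homolog) − T(other homolog). This removes influences shared by both alleles in a sample.

3. Homologs can differ naturally, so calculate S = D(clone) − D(parental). This is the shift associated with the whole insertion.

4. Notice that S cannot be assigned to the regulatory sequence, because two things were inserted. At the silent Ptn locus in mouse embryonic stem cells, a short mouse PGK cassette can advance timing alone, while the same cassette with human PGK causes no detectable advance. The reason is unsettled. In rat progenitors, a marker effect is a risk that needs its own measurement.

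5. Make two independent cassette-only clones with the same site and orientation, and calculate S for them. Compare it with replicate variation, adding multi-fraction Repli-seq if a small shift in a very late region would matter.

6. Calculate S(sequence plus cassette) − S(cassette only). This gives what the sequence adds in the marker's presence. It need not equal what the sequence does alone, so a baseline without a marker shift is preferable.

For unbuilt donors, a short human PGK cassette with a polyA signal is a reasonable first try, though it needs the same control in rat cells. Keep it from driving a long gene, since it too advances timing when driving the 96-kb mouse Ptn gene.

If the cassette-only clones shift, try excision or another promoter and retest. If they do not, keep the cassette and report the difference from step 6.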